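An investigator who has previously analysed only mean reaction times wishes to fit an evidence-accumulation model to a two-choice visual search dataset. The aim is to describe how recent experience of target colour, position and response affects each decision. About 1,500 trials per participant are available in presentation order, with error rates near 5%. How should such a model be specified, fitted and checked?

Use a hierarchical drift diffusion model in which trial history predicts the parameters on each trial. It explains choices and reaction time distributions through drift rate (evidence quality), boundary separation (caution), starting point (prior bias) and non-decision time. The Wiener family in the R package brms is a practical route, as is HSSM in Python.

Let the boundaries represent the two responses, so that a bias towards repeating a key can be expressed, and sign the drift by the correct response. Begin with colour and position repetition affecting drift magnitude and the previous response shifting the starting point. Allow these effects to vary by participant, with one boundary separation each. With only about 75 errors per person, omit the across-trial variability parameters. Start with the previous trial alone, then add further lags or an exponentially decaying trace, since colour priming typically lasts several trials.

Response priming can look tied to target position one trial back, yet reach other positions from older trials. This transfer is uncertain, so test it over about eight lags. Compare versions in which past responses count equally everywhere, only at the same position, or less with increasing distance from the current target.

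Compute history before excluding anything, resetting it at block starts. Keep errors, but remove anticipations below about 200 ms and very slow lapses. Fit four chains of 2,000 iterations with weakly informative priors, trying two or three participants first because the full fit may take many hours. Initialise non-decision time below the fastest response, or sampling may fail to start. Look for R-hat below 1.01, effective sample sizes above 400 and no divergences.

Compare a few alternatives by leave-one-out cross-validation, including no history, repetition affecting non-decision time, and the previous response biasing drift. Simulate from the preferred model and check that it reproduces error rates, reaction time quantiles and the observed repetition effects, including their interactions. Check response effects at same and different positions lag by lag, since even the best model can misjudge when transfer appears. Finally, refit data simulated on the real trial sequences to confirm that the parameters and competing models can be recovered.

If they cannot, simplify the model and report the mechanism as unresolved. EZ-diffusion estimates for repeat and switch trials offer a quick cross-check on colour and position effects, although they cannot measure starting point bias.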